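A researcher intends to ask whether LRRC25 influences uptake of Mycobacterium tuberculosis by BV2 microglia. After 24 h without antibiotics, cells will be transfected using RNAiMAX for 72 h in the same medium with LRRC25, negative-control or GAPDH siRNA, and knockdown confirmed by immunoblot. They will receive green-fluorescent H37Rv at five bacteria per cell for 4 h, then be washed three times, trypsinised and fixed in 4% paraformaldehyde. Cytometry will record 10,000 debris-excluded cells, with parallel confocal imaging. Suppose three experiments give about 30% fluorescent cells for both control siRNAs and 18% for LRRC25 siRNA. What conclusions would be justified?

Your final number depends on where both the bacteria and the cells end up. Free bacteria mostly leave in the washes, and trypsin removes some attached ones, but any remaining on the surface will score as uptake. To account for the whole drop, surface-only cells would have to make up at least 12 of the 30 control percentage points. That seems unlikely for active phagocytes after four hours, washing and trypsinisation, and your confocal z-stacks can check it directly.

Cells can also leave the count by dying, detaching or falling into the debris gate, and collecting 10,000 events hides that loss. However, losing infected and uninfected cells equally would not change the percentage. Going from 30% to 18% would require about half the infected cells to vanish specifically after LRRC25 knockdown. That is unlikely within four hours at five bacteria per cell, especially as both controls underwent the same transfection and infection. Four hours also leaves little time for bacterial growth or destruction of the fluorophore.

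The remaining concern is attribution. The two controls argue against a general transfection effect, but cannot exclude an off-target action of the LRRC25 sequence.

With knockdown confirmed and imaging showing internal bacteria, you can conclude that LRRC25 siRNA lowers the proportion of BV2 cells taking up H37Rv by 12 points, or 40% in relative terms. This supports LRRC25 promoting early uptake, and a second siRNA or rescue would secure that attribution. It does not establish that LRRC25 is a receptor, separate binding from engulfment, or address later bacterial survival.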